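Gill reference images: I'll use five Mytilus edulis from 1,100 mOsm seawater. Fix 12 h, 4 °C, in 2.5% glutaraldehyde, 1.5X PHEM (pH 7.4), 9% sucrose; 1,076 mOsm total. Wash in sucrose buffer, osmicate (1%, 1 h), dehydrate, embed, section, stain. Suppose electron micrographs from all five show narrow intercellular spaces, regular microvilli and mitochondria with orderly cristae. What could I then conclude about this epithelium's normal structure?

Narrow spaces could reflect cell swelling during fixation. The total osmolarity nearly matches seawater, although glutaraldehyde crosses membranes, so the effective tonicity is somewhat lower. Swelling sufficient to close normally wide spaces should also tend to produce blebbed or distorted microvilli and swollen mitochondria with disrupted cristae. Neither appears in any of the five animals, so substantial osmotic distortion is unlikely. Exact gap widths will still carry the usual effects of dehydration and embedding.

I can reasonably conclude that, in the regions sampled and at this salinity, the gill epithelium normally has closely apposed cells, regular microvilli and mitochondria with orderly cristae. The micrographs are suitable as reference images.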